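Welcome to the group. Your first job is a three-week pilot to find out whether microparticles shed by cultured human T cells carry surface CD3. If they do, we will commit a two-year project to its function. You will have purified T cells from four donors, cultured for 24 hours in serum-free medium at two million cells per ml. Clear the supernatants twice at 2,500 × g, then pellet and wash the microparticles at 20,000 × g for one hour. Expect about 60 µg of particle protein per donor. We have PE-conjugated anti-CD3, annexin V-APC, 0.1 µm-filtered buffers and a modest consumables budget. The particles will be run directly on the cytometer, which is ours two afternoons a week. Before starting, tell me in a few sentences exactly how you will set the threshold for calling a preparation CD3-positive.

The usual threshold would come from a PE isotype control, so the question is whether exceeding it would demonstrate CD3. Microparticles carry few copies of most antigens, placing real signal close to background. At that level, differences between two antibody reagents in aggregation, labelling and stickiness can be as large as the signal itself. An unstained sample misses those effects too. A better baseline is the same anti-CD3 on comparable particles that lack CD3.

Serum vesicles are of little concern in serum-free cultures, and purified T cells make substantial Fc receptor binding unlikely. Filtered buffers reduce debris, but do not remove aggregates introduced with the antibody. Requiring annexin V binding excludes most free aggregates, although they could still register alongside a particle in a concentrated sample. Negative particles run at the same concentration would reproduce that coincidence as well as nonspecific membrane binding. A human B cell line is an inexpensive source, though it can bear Fc receptors, so a borrowed T cell line lacking surface CD3 is the closer match. It can be processed alongside the donors and run on the same afternoons, a small effort against a two-year commitment.

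The threshold will therefore be the 99th percentile of PE fluorescence among annexin V-positive microparticles from a surface CD3-negative T cell line, prepared identically and stained in calcium-containing buffer with the same anti-CD3 vial and dose, at matched particle concentration and instrument settings. As a working rule fixed beforehand, a preparation will count as positive if at least 5% of its annexin V-positive events exceed that threshold, and the pilot will count as positive if at least three of the four donors do. At least 90% of the double-positive events must also disappear when a stained aliquot is treated with detergent, as membrane vesicles should and protein aggregates generally do not. A positive result would justify good confidence in surface CD3, while a negative one would mean only that it was undetectable on this cytometer.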